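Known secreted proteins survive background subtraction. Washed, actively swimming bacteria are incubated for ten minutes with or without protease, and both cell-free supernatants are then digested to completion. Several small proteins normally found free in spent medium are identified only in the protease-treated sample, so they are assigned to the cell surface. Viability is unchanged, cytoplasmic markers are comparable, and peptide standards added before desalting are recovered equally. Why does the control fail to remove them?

Subtraction assumes that secreted proteins reach both digests equally, but protease can change what is released or recovered. Washed cells held briefly in buffer may yield almost no detectable secreted protein without it, so soluble exported proteins such as FlgM can appear only after shaving, without being surface proteins. Your controls argue against lysis, incomplete digestion and desalting losses, but do not test release or cell removal.

The cause is uncertain, so I would check three possibilities:

1. Intact protein is lost during handling. It can stick to filters or tubes that peptides escape. Spike a little spent medium into buffer and digest it before or after your cell removal procedure. If digesting first rescues the proteins, use low-binding tubes and PES filters, or two spins. Also try centrifuging the control and digesting it for ten minutes before filtration.
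2. Protease frees secreted protein bound to the cells. Add labelled spent medium to washed cells and see whether its proteins pellet with them. If so, they are surface associated, but may only be passengers.
3. Protease increases export, perhaps by damaging flagella. Compare with inhibited protease, and immunoblot pellets and supernatants to follow release.

To help separate existing surface protein from fresh export, sample at 0, 2, 5 and 10 minutes. A finite surface pool should plateau, whereas secretion keeps accumulating. Unless antibody staining of intact cells confirms a surface location, label these proteins as secreted, with protease-dependent recovery.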